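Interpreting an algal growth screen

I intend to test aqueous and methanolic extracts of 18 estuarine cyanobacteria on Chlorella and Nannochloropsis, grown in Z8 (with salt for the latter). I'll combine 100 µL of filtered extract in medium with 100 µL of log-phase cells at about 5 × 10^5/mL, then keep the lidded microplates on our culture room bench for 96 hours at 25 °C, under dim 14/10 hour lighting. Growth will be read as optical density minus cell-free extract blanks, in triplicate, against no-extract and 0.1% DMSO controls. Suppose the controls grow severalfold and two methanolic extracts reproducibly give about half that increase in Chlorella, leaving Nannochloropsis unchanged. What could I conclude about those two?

Let's follow the material. Methanol takes only part of the cyanobacterial contents, and redissolving and filtering lose more, but those losses hide activity rather than create it. What reaches the well includes pigment, which could add absorbance or shade the cells. Our blanks remove its absorbance, and shading strong enough to halve growth should also slow Nannochloropsis.

Next, the cells turn light and carbon into biomass. Could carbon dioxide run short and pH climb? We start at only 2.5 × 10^5 cells/mL, in dim light, in shallow wells under unsealed lids, and the controls grow severalfold. Any limitation is probably modest, and would tend to cap the controls and shrink the difference.

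Finally, biomass becomes optical density. Clumping could lower the reading, but aggregation sufficient to halve the increase should be obvious in a quick look at the wells.

We can conclude that both extracts inhibit Chlorella growth, roughly halving its 96-hour increase at this dose relative to the DMSO control, with no detectable effect on Nannochloropsis in its saline medium. That doesn't establish killing, or whether species or salt explains the difference. Both merit dilution series with cell counts, followed by fractionation.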